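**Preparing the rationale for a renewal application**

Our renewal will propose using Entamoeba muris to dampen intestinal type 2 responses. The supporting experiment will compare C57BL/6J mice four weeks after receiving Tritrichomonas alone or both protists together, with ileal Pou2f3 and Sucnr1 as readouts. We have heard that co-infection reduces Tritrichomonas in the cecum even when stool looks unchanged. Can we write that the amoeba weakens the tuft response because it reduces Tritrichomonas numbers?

You can call that the likeliest main cause, but not a settled one. In this design, cecal copies and tuft transcripts both fall while fecal copies do not, and the transcripts track cecal burden. Those points need no qualification.

1. Quantify Tritrichomonas 18S copies in every mouse's cecal contents, because stool can make unequal burdens look equal.
2. Accept no stand-ins. Cecal succinate stays high and follows burden weakly, while ileal qPCR often fails and agrees poorly with cecal burden in naturally colonized mice.
3. Plot each transcript against the same animal's cecal copies. Expect burden to predict about half or more of the variation.
4. Fit expression against burden, group and sex. One line for both groups is compatible with your explanation, whereas separation at similar burdens suggests another contribution.
5. Leave room for that contribution, since cecal copies might merely reflect how much succinate reaches the ileum, and the amoeba could partly inhibit tuft cells.

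If your data follow the expected pattern, write: "E. muris lowers cecal Tritrichomonas burden, which probably accounts for most of the weaker tuft response."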